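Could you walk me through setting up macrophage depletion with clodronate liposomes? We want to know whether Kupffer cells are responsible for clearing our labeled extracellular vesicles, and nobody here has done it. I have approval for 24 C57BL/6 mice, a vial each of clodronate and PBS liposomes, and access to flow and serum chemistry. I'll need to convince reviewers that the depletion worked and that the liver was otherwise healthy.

Give 10 µL/g of the usual 5 mg/mL clodronate liposomes by tail vein, then inject vesicles 48 hours later.

1. Use four groups of six: clodronate or PBS liposomes, each with vesicles or a dye-only control. You'll need about 3 mL per vial.
2. Bring liposomes to room temperature, invert before each dose and inject slowly. Never freeze them.
3. Take small bleeds around 2, 10 and 30 minutes, then collect serum, perfuse and harvest at 60.
4. Confirm depletion by flow (CD45, F4/80, CD11b, TIM4) and CLEC4F staining, aiming for about 90% loss. Count cells per gram.
5. Document health with ALT, AST, bilirubin and H&E. Enzymes can rise modestly because Kupffer cells help clear them.

Clodronate also depletes splenic macrophages, so measure splenic uptake and show vesicles inside control Kupffer cells.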